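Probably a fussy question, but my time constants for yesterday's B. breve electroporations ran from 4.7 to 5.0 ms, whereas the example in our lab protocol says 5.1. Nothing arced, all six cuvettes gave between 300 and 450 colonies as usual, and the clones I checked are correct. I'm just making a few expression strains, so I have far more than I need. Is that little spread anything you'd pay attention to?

No, that spread is normal. Time constants shift by a few tenths of a millisecond with small differences in sample volume, cell density and residual salt, and the 5.1 in your protocol is only an example. With no arcing, your usual colony counts and correct clones, everything worked.

I'd only look into it if the values started dropping below about 4 ms along with arcing or fewer colonies, in which case an extra cell wash or desalting the DNA usually fixes it. Go ahead and freeze a couple of verified clones of each strain.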